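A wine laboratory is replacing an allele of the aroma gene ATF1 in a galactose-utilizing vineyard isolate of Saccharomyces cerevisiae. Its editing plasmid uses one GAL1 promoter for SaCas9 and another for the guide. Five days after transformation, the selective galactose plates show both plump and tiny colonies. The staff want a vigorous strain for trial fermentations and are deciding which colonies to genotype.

Start with what limits growth on these plates. Making SaCas9 and repairing its cuts both slow cells down. Recombination between the two GAL1 promoters can apparently lift that burden by disabling editing while preserving the marker. It follows that plump colonies are enriched for failures, while correct clones can be tiny even with a harmless allele. Pick tiny, well-spaced colonies and confirm the replacement by PCR and sequencing. Because the pattern may differ in this isolate, genotype a few plump ones too. Judge vigor only after removing the plasmid.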